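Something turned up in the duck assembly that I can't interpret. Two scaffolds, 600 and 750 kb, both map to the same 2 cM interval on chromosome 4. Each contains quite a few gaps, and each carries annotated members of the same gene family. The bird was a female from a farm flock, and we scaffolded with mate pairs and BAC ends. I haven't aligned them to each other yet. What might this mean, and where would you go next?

My best bet is that these are the two haplotypes of one region, assembled separately. A farm duck can be quite heterozygous, and gene family clusters often differ enough between haplotypes to split. Next likeliest are neighbouring pieces of a real tandem cluster, since 2 cM could hold both where recombination is low. With so many gaps, they could also interleave, with the contigs of one belonging in the gaps of the other. That is likelier if your scaffolds were only tens of kilobases long before adding BAC ends, because the pairs then skip neighbours and build separate chains.

Align them first with nucmer or minimap2 (try -x asm20), and inspect the dot plot with repeats masked. Then map the reads back and compare depth with single-copy autosomal sequence. Since your bird is female, Z gives you a handy half-depth standard. Include ambiguously mapped reads, because filtering them out creates false dips.

Haplotypes should align collinearly, including the intergenic sequence and any single-copy genes, with each at about half depth. In that case, keep the better scaffold in the chromosome and retain the other as an alternate, since its gene content may differ.

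Real duplicates should each have full depth and distinct flanks, ideally with mate pairs or BAC ends linking them end to end. Keep both, and orient them using those links. Interleaved scaffolds should also have full depth, but share little sequence beyond the gene copies and have pairs linking them all along their lengths. Those need rescaffolding together from their contigs, smallest inserts first. If the pieces stay much shorter than the BAC inserts, borrow order and orientation (never bases) from another duck assembly before adding BAC ends, checking against your own pairs since clusters can be rearranged. If the pattern changes partway along, look for a misjoin where spanning pairs drop out.

If it stays ambiguous, sequence a few BACs from each scaffold with long reads, or the bird herself if good DNA remains. Hold off reporting the family's copy number until this is settled.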